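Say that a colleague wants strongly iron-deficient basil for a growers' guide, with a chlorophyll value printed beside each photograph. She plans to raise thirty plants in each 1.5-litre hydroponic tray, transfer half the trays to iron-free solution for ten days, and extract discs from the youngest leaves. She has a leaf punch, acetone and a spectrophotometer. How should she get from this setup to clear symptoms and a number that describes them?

Work backwards from the reading. Chlorophylls a and b both absorb red light, and their absorbances add. Measuring at two wavelengths allows their concentrations to be solved for and summed. In pure acetone, the total in µg/ml is:

C = 7.05 × A661.6 + 18.09 × A644.8

Five discs of diameter 0.35 cm have an area of 5 × π × 0.175², or 0.48 cm². If they are shaken in 1 ml of acetone in darkness, the leaf therefore held C × 1 ÷ 0.48 µg/cm².

Next, consider what sets that amount. It is tempting to assume that only iron matters, and that a packed tray will use up traces of it sooner and turn yellower. Yet in hydroponic Arabidopsis, more plants sharing the solution means less yellowing. In that species, accumulated manganese and zinc also produce part of the chlorosis, and diluting both relieves it, without this being a demonstrated explanation of crowding.

It follows that an iron-free recipe need not fix how yellow a plant becomes. Basil may or may not behave this way, which makes her allowance of 50 ml per plant worth testing as follows.

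1. She should omit iron alone, retaining full manganese and zinc and sufficient sulphate.
2. She should grow replicate containers at her planned density and at one plant per 400 ml, with iron-supplied controls at both and identical renewal dates. The controls reveal any effect of spacing on normal leaf colour.
3. After ten iron-free days, she should measure the youngest leaves as above and compare each group with its control.

If there is no time for this test, 100–400 ml per plant is the sensible precaution. Otherwise, the readings decide. If both densities stay green, she should check for carried-over iron and verify the manganese, zinc and sulphate. If both yellow clearly, she can keep her trays as planned. Failing that, if the sparser plants are yellower, she should grow the plants for the guide at that density.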